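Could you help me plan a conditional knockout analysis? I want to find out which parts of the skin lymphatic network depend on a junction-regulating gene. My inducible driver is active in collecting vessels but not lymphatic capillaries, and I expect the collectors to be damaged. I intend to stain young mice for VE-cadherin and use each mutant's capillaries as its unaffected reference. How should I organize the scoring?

Take your reference from induced, Cre-positive control littermates. Untargeted capillaries can be abnormal: in juvenile ear skin, deleting Efnb2 in collectors and blood vessels also disorganizes capillary buttons, probably through collector damage. Your gene could do likewise, and an internal reference would hide it.

Check the driver's reach with a reporter, identify capillaries by their blind ends as well as LYVE1, and compare matching regions across genotypes on coded slides. Describe the mutants' capillaries as unaffected only if they match those of the controls.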